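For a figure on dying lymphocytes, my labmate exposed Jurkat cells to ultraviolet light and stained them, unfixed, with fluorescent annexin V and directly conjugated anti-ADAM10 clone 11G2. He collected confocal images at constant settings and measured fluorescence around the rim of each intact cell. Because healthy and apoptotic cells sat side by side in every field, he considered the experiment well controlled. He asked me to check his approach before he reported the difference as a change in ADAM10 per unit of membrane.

Reading a dark rim as an empty membrane could greatly overstate ADAM10 loss. This clone can nearly stop labeling apoptotic T cells even while the enzyme sheds more CD43. The likely reason is that externalized phosphatidylserine tilts the antibody's binding site toward the bilayer. Sharing a field controls for optics, but leaves that difference between neighboring cells untouched.

I advised him to repeat the imaging with an extracellular tag or an antibody to a different extracellular site, keeping 11G2 in parallel wells. The new reagent might be obstructed too. He should validate it on knockout cells and against denaturing blots of surface-biotinylated ADAM10 from equal numbers of sorted, intact live and apoptotic cells.

For each reagent, he should divide background-subtracted apoptotic rim intensity by background-subtracted live rim intensity. A much smaller ratio with 11G2 points to masking. Comparable drops point to real loss, and following prelabeled ADAM10 would test for internalization.

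The mechanism is unproven, and either outcome is possible. His present images describe epitope accessibility and leave abundance undetermined.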